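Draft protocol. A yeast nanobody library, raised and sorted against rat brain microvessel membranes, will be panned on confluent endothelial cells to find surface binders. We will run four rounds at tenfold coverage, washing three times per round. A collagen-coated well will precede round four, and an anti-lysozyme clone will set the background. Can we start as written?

Comments. The draft infers where yeast bind from what an entire well yields. A readout that spans two adjoining compartments inflates the one you had in mind. In fluorescence correlation spectroscopy, for example, the focus is much deeper than the plasma membrane, so internal receptors can be counted as surface ones.

Your second compartment is extracellular matrix. Microvessel membranes can carry it and monolayers deposit it, so matrix binders may outnumber surface binders while comfortably beating the anti-lysozyme clone. You would mistake their enrichment for success. The collagen well comes late and lacks most matrix antigens, so it would probably miss most of them. Please revise as follows.

1. A week ahead, start matrix plates from the same endothelial cells.
2. Decellularize briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse thoroughly, and confirm that matrix remains.
3. In every round, including the first, rock yeast on matrix for two hours at 4°C before moving the unbound fraction to cells.
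4. Calculate recovered over applied yeast for each substrate, continuing until cell recovery is well above both matrix recovery and background.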